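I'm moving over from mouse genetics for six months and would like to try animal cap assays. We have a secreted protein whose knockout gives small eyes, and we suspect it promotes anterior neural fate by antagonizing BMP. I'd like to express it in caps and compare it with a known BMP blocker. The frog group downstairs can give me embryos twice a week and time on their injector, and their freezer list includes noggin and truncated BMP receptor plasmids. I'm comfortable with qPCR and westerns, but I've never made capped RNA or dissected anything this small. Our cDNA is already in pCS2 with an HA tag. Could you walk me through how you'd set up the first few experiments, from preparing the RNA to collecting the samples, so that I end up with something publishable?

I'd first test whether your protein neuralizes caps without inducing mesoderm, then whether it blocks BMP signaling. Noggin is your best comparator because it is also secreted. These amounts assume Xenopus laevis.

1. Sequence the plasmids and linearize after the polyadenylation signal, usually with NotI for pCS2, provided your insert lacks the site. Transcribe with an SP6 capped RNA kit, treat with DNase, purify and check on a gel. Freeze single-use aliquots at −80 °C.
2. Spend two weeks practicing with someone downstairs. You're ready when uninjected caps heal into balls and noggin reliably induces neural markers.
3. Dejelly in 2% cysteine at pH 8. Inject both cells animally at the two-cell stage, 5 nl each, in 3% Ficoll. Try 100, 300 and 1,000 pg per embryo against 50 to 100 pg noggin, with uninjected and GFP RNA controls.
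4. At stage 8 to 9, remove the vitelline membrane and cut the central animal cap, avoiding the marginal zone. Culture on agarose in 0.75× MMR with gentamicin. Keep caps submerged, since they burst at the surface. Holding some embryos at 14 °C lengthens your cutting window.
5. Freeze 10 to 15 caps per sample, staging by intact siblings. Collect at stage 10.5 to 11 for HA, pSmad1 and total Smad1 westerns, using phosphatase inhibitors, and for brachyury qPCR.
6. Collect around stage 20 for sox2, ncam, otx2, rax, hoxb9, epidermal keratin and muscle actin, normalized to odc1. Include whole embryos and no-RT controls. Expect anterior neural markers to rise and keratin to fall, without mesoderm.

For publication, repeat in three clutches and test whether BMP4 reverses the effect. An extracellular antagonist should also be bypassed by a constitutively active BMP receptor. Secondary axes after ventral injection and co-immunoprecipitation with BMP would strengthen the case.

In caps, noggin and truncated type II BMP receptor (ask which type theirs is) can also suppress Activin/Nodal signaling, and blocking both pathways can favor retina. This may not hold in every setup, so before crediting BMP alone, blot stage 15 caps for both phospho-Smads and their totals, including caps expressing your protein. Load generously, since pSmad2 is faint. For a BMP-only comparator, titrate down until pSmad2 matches controls while pSmad1 is still reduced. If no dose does that, call it dual inhibition.

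If nothing happens despite good expression, try an untagged construct, then combine it with a subthreshold dose of noggin or truncated receptor to reveal weak activity.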